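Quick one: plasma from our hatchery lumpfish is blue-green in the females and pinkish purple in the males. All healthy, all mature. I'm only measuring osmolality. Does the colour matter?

No, the colour doesn't matter for osmolality. Lumpfish are known for their coloured plasma, and that sex difference is normal in mature fish. The blue-green comes from biliverdin, and males also carry a red pigment, reported as phycoerythrin. Both contribute negligibly to the dissolved particles, and neither freezing point nor vapour pressure osmometers depend on colour.

Run the samples as usual, spinning promptly and keeping the tubes tightly capped against evaporation. The pink can disguise haemolysis in males, so just note any difficult bleeds as you go.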